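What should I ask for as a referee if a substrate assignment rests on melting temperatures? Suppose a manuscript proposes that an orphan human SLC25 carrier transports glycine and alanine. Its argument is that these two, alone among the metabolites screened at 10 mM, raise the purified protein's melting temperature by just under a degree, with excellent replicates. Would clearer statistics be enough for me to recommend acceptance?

No. At 10 to 50 mM, glycine and alanine also stabilize mitochondrial carriers with unrelated substrates, so reproducibility cannot establish recognition. Ask for triplicate melts with both compounds at 10 and 50 mM on the orphan and several family members with known, unrelated substrates, in identical buffer, detergent and lipid. Each shift must be measured from that protein's own no-compound control. If general stabilization accounts for the whole rise, the others should respond about equally. Only a unique or clearly larger shift justifies proceeding to transport assays. Recommend major revision and request this comparison.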